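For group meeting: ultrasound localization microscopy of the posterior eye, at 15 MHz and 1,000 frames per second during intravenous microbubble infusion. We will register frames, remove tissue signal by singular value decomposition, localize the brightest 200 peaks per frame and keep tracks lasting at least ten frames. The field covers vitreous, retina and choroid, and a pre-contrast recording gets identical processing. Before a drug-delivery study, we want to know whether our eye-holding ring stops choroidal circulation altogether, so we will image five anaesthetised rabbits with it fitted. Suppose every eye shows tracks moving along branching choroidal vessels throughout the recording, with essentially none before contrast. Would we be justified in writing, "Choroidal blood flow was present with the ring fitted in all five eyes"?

The claim is only that flow was present, so I need to know whether anything other than circulating blood could produce these tracks.

Localization microscopy relies on sparse bubbles moving through nearly stationary tissue. The choroid is densely vascular, so bubbles may overlap and be mislinked. That would compromise velocities and fine vessel maps, but neither is being claimed. Taking the brightest 200 peaks also forces detections even in pure noise, and ten frames is only 10 ms, so chance tracks are conceivable. However, the identically processed pre-contrast recording gives essentially none, and noise would not arrange itself along branching vessels.

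Could eye movement masquerade as flow? Registration reduces it, and residual tissue motion should show up before contrast too. Stationary bubbles rocking with the eye would escape that control, but they would move together rather than progress along separate branches. Acoustic pushing would drive them mainly away from the probe. Besides, intravenous bubbles have to be carried into the eye, and tracks persisting throughout the recording are not what brief residual movement after an occlusion would give.

Next I consider whether I could be looking at the wrong vascular bed. The wavelength at 15 MHz is about 0.1 mm, comparable to the thickness of these layers. But rabbit retina is largely avascular outside the medullary rays, and the field includes vitreous and retina for orientation, so a branching choroidal network is hard to explain as retinal flow.

The filter could discard slow bubbles, but that would hide flow rather than invent it. The ring might also reduce perfusion substantially while the fixed peak quota keeps the images looking full. That would matter for a claim of normal flow, whereas the question here is complete stoppage.

Given those results, I would go ahead as planned and write the sentence exactly as it stands.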